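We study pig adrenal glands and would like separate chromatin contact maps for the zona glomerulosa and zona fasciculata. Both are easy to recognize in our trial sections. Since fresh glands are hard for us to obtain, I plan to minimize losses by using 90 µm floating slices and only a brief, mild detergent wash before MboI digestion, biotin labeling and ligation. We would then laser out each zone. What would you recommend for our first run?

Both precautions are likely to cost you the libraries by leaving the chromatin poorly digested. Aim for sections near 10 µm, and let the fixative protect them.

Immerse small pieces in 1% paraformaldehyde (17°C, 4 h), stop with glycine, and cut at 8–10 µm in ice-cold PBS. Include some 20 and 50 µm sections this first time, as the guideline derives from mouse liver and adrenal tissue may behave differently.

Lyse with 0.2% Tween-20 buffer (on ice, 20 min), then apply 1.2% SDS (65°C, 1 h) and 1% Triton X-100 (37°C, 15 min). Thin liver withstands this, but inspect your own sections. Continue with MboI (37°C, overnight), fill-in (37°C, 2 h) and ligase (25°C, 8 h).

For each thickness, run untreated, digested and ligated DNA side by side. Accept only a thickness whose DNA goes from long to smeared and back to long. Don't substitute micrococcal nuclease, whose success in thick tissue says nothing about MboI.

Most nuclei will be partial, so gather at least 600 profiles per zone, or around 3,000 for 40 kb maps.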